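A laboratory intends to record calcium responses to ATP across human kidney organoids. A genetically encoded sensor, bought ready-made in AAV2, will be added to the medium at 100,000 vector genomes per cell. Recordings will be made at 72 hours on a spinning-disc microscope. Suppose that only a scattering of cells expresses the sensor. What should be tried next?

The obvious adjustments are smaller organoids, more vector and a longer wait. All three retain a carrier that was chosen for its availability. Related carriers can differ enormously in their success with a given cell type, and when the match is poor, improving access leaves the main limitation in place.

AAV2 is such a case. Even in a flat layer of human renal epithelium, with every cell exposed, it labels only about one cell in ten at this dose. Tissue depth therefore cannot be the whole explanation. Shrinking the organoids could sacrifice the structures of interest while still leaving most cells unrecorded.

The next experiment should change the capsid to AAV6, which labels nearly all such monolayer cells and gives fluorescence through most of an organoid. This advantage is empirical and rests on limited evidence. Compare AAV6 with AAV2 using identical GFP cassettes, since a resting calcium sensor is dim. Keep the dose and the 72-hour interval, include untransduced organoids, and examine the cores by confocal imaging. Then package the sensor in the better capsid, and use the lowest dose that gives adequate coverage without reducing viability.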